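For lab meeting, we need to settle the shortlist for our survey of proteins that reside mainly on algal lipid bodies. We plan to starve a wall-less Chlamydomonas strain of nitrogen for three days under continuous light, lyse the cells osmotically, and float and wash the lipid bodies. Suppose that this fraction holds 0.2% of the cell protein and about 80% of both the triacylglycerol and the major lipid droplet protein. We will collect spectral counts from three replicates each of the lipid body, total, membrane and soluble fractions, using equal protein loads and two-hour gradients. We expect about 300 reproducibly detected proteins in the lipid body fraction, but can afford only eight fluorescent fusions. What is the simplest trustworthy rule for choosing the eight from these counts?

The tempting rule is to take proteins enriched perhaps tenfold over total, but equal loading makes that misleading. A protein's share in the fraction is its enrichment multiplied by 0.2%, so tenfold means only 10 × 0.2% = 2%. Your major lipid droplet protein is enriched 80/0.2 = 400-fold, and a protein with half its pool on lipid bodies would be enriched about 200-fold at the same recovery.

Could you simply demand 200-fold? Probably not, because a true resident with 40 lipid body counts would yield about 40/400 = 0.1 counts in total, while a protein enriched only 40-fold would yield 40/40 = 1. Either could easily read zero. Absence elsewhere is therefore persuasive only when the lipid body count is high.

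Poor recovery and loss of all surface proteins during washing are unlikely, given the 80% yields. Reproducibility offers less comfort, since chloroplast and ER contaminants can float every time. Your membrane and soluble fractions help here by exposing their main pools.

I would keep proteins found in all three lipid body replicates, sum the counts within each fraction, and rank by the lipid body count divided by one plus the highest count in any other fraction. Take the top eight, leaving out the known marker. This favors abundant proteins that are scarce elsewhere and gives little credit for a poorly supported zero.

As one precaution, check that the major lipid droplet protein ranks near the top, allowing for saturation of its counts. As the other, image the fusions in starved cells and score the share of signal around lipid bodies, because a visible ring alone does not show main residence.

I am fairly confident this will outperform a fold-change cutoff, but I expect some of the eight to reside mainly elsewhere, and it will miss rare residents.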